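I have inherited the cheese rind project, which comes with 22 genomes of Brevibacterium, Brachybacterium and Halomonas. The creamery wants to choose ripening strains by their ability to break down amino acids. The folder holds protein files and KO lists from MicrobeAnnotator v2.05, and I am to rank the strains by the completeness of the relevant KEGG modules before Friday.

My ranking could reward junk matches. Where a KOfam profile has no bit score threshold, this annotator takes anything, regardless of e-value. I'll identify those KOs in the matching release's metadata and strike them before scoring modules. To return, a hit must reach the lowest score among the sequences that built its profile.

I could also be shortchanging strains with divergent enzymes. I'll search unannotated proteins again without filtering, keep hits reaching half their threshold with e-values of 1e-5 or less, and annotate a protein only if those hits all name one KO.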